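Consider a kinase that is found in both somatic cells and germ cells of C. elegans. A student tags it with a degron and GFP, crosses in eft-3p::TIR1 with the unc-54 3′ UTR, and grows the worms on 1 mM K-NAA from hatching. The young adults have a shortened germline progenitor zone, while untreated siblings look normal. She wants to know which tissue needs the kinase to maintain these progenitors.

Most people would answer "the soma," because this driver was designed to be somatic. However, it can strongly deplete germline protein too, and phenotypes in controls lacking auxin or TIR1 cannot reveal that. The evidence comes from one target under prolonged treatment, and results differ between labs, so check the kinase itself.

Image germ cells at the same dose, duration and stage. Use an independent germline marker to find the gonad's middle plane, and average GFP over about three distal regions. The fraction remaining is (test − background)/(reference − background). Background animals carry driver and marker but no tagged kinase, and reference animals are tagged but lack TIR1.

Next, compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion. Measure every driver this way, including without auxin, when some degradation can occur. Cross-check with germline-restricted versus whole-animal RNAi.

If sun-1p shortens the zone, the kinase has a germline role. Claim somatic control when somatic depletion shortens it while germline kinase is measurably preserved. Until then, the site is unresolved.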